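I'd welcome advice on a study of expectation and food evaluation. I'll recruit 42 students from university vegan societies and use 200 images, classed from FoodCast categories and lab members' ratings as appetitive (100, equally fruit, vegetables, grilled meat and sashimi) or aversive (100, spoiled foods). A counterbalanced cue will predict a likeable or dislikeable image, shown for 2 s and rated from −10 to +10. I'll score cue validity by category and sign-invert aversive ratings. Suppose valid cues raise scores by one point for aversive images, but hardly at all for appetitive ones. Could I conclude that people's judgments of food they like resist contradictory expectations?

Let's start with what a rating responds to, which is how this participant feels about this picture. Our labels come from a database and lab members, but our participants come from vegan societies, and 50 of the 100 appetitive images are grilled meat or sashimi. A few mismatched tastes would hardly matter. Here we should expect most participants to dislike half the category, often strongly. For those images, a supposedly valid cue promises something likeable and delivers something unpleasant, while the supposedly invalid cue is accurate.

Now suppose liked foods have no special resistance. Could we still see a flat result? If cues simply pull all ratings towards the expectation, meat would still be rated higher after the likeable cue, so mislabelling alone would not cancel the effect. But if meat sits near −10 whatever the cue, a one-point effect on fruit and vegetables shrinks to half a point overall. And if a broken promise makes meat seem worse, its effect reverses and could cancel the rest. The pooled mean cannot separate these possibilities from real resistance.

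We also have a problem with the cue itself. Even on nominally valid trials, the likeable cue delivers disliked food about half the time, whereas the dislikeable cue delivers what it promises. Participants may soon stop trusting the positive cue, so we cannot assume we created the intended expectations, even on fruit and vegetable trials.

So no, we could not conclude that judgments of liked food resist contradictory expectations, because half of that category probably isn't liked. We should replace the meat and fish with appealing vegan foods, or recruit people who enjoy them, and define liking from each participant's uncued ratings beforehand, avoiding the scale's extremes. With data already collected, we can analyse fruit and vegetables separately from meat and sashimi, but the weakened cue would leave that result exploratory.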